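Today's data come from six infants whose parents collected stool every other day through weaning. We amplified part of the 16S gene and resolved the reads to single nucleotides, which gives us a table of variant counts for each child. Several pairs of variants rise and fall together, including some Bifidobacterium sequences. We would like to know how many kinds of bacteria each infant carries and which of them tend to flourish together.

Before we count, remember that one chromosome can carry several different 16S copies. You might expect a steady ratio to expose them, but a bacterium living on its neighbor's lactate may track that neighbor within counting noise. Real copies, meanwhile, can drift when strains carrying different proportions of them replace one another.

So let correlation within each infant, in both counts and proportions, give you a shortlist. Classify each pair against a curated gut reference and calculate their mutual identity. Then comes the deciding step: BLAST both against whole genomes of both taxa and their relatives.

Do two tightly covarying sequences match exactly at separate loci in one genome? Merge them, checking that reads reflect the copy ratio and that neither is ever abundant alone. Does each fit its own taxon, missing the other by far more than the roughly 1% or less usual between copies? Count two, however steady they look. If they are close but never found together, give both totals, because this baby's strain may never have been sequenced.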